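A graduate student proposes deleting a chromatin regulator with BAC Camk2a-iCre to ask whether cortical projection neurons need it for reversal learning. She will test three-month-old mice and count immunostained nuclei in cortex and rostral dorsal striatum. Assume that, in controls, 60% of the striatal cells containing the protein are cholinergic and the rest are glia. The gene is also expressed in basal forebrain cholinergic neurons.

**1. What should happen to the striatal count?**

It should fall by about half, because this driver recombines in approximately 80% of cholinergic interneurons in addition to projection neurons. If glia are spared and existing protein has cleared, the fraction remaining is roughly 1 − f × r. Here f is the cholinergic share of expressing cells, and r is the fraction of cholinergic cells that a reporter cross labels. Thus 1 − 0.6 × 0.8 = 0.52.

**2. How can she identify the affected cells and tell whether they survive?**

She should double-label matched sections from knockouts and Cre-negative littermates for the regulator and choline acetyltransferase (ChAT), tallying each per square millimeter. An undiminished ChAT population that largely lacks the regulator indicates deletion without cell loss.

**3. Would a learning deficit then establish a cortical role?**

No, because the interneurons could contribute. Viral Cre in cortex is a reasonable first attempt at separating them. ChAT-Cre alone would be ambiguous, since it would also delete this gene in the basal forebrain. To test the striatal interneurons, she should use a local rescue or a manipulation restricted to those cells.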